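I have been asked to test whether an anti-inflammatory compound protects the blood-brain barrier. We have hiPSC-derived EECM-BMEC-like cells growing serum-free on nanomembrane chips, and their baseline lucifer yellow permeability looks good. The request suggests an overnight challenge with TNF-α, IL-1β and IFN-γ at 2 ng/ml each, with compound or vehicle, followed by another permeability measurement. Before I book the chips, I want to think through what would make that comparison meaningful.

Dye passage only tells me about junctions if cells still cover the membrane. These cultures can lose cells overnight at 50 to 100 pg/ml of each cytokine, so at 2 ng/ml I could be measuring holes and miss a compound that protects junctions.

I will therefore find the dose first, trying 0, 1, 10, 25, 50 and 100 pg/ml each, apically, for 16 to 20 hours in our medium. Before adding dye or fixative, I will scan every live membrane by phase contrast and note gaps larger than a cell.

Then I will collect dye for an hour. Ps is collected concentration times collected volume, divided by the product of input concentration, time and area. Coated blank chips supply Pm for the correction 1/Pe = 1/Ps − 1/Pm. I will also compare ICAM-1 and nuclear counts with same-day controls, and report any chips too damaged to assay.

I expect activation near 10 pg/ml and breakdown near 25, which makes 25 my likely challenge. Those figures come from one line on one platform, so my pilot decides.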